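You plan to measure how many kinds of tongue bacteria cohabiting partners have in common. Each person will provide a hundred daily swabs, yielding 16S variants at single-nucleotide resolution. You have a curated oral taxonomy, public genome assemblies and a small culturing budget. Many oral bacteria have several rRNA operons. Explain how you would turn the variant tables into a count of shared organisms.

Model answer: The task requires assigning detached parts to their owners, and the long series invites doing so by watching which parts move together. But separate owners may move in unison, and parts with a common owner may vary in proportion when owners differ in their contents.

Here, two species may keep a constant ratio, probably through a shared microhabitat or dependence. Merging them would understate what a couple shares. Two gene copies may show a slowly drifting ratio, probably because strains carry them in unequal proportions. Splitting them would count one shared organism twice.

Thus neither a flat, memoryless ratio nor an autocorrelated one decides whether variants share a cell. I would use strong correlation within each person, in counts and proportions, just to find candidates. I would then classify both sequences and search them against whole genomes of the assigned taxa and close relatives.

A tightly covarying pair found exactly at separate loci in one genome counts once, after checking the copy ratio and looking for samples dominated by just one member. A pair matching different taxa, with cross-matches well beyond the usual 1% divergence among copies, counts twice. Close variants that no genome contains together remain unresolved. I would report the total both ways, and spend the culturing budget on sequencing isolates for the pairs that matter most.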